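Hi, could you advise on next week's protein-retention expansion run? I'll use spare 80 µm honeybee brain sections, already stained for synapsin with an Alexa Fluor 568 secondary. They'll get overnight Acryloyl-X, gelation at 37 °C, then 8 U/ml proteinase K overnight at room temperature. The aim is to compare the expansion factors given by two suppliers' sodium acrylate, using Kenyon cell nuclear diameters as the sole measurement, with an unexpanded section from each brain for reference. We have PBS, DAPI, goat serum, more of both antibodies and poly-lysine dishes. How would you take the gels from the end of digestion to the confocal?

Your only measurement is nuclear diameter, so the stain that matters is DAPI. Proteinase K may cost some synapsin signal, but Alexa Fluor 568 generally survives this procedure well, and it is needed here only for orientation. Blocking with goat serum and restaining would add time without improving the comparison. DNA remains trapped in the gel and can be stained after digestion, and an overnight digest should be adequate for 80 µm of brain free of cuticle.

The larger risk is that honeybee Kenyon cells do not have one nuclear size. The inner compact cells at the centre of each calyx cup and the outer compact cells are smaller than the noncompact cells, and different sections contain different proportions of them. A reference from the same brain controls for the individual bee, but not for that mixture. Measuring mainly compact cells in one gel and noncompact cells in another could create an apparent supplier difference larger than the real one. Fortunately, these populations can be recognized by position and packing with DAPI, helped by whatever synapsin outline remains.

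Rinse the digested gels in PBS, stain with DAPI at about 1 µg/ml in PBS for 30 to 60 minutes, and stain the unexpanded references too. Then expand all gels in a large excess of the same deionized water, changing it about every 20 minutes for three to five rounds, until they stop growing. Wick away surplus water, place each gel tissue side down on a poly-lysine dish, and add a little water once it adheres so that it cannot dry and shrink. Image promptly, taking stacks that capture each nucleus at its widest plane, with the references kept in PBS.

I would follow that route without further antibody staining, and measure just one anatomically defined population, such as the inner compact cells of the medial calyx, in every gel and its reference. Calculate the expansion factor for each gel against its own brain, then compare suppliers.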